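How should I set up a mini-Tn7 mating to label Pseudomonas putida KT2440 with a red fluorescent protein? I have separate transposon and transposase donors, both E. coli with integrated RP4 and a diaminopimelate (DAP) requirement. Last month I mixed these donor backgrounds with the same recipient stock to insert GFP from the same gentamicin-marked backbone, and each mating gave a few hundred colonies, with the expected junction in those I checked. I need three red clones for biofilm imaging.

Use the same three-strain mating again.

There are hosts where it needs reinforcement. In wild-type Rhodobacter sphaeroides, two RP4 donors can give no integrants, and the remedy is to add a conjugal helper strain and, for higher yields, pre-express tnsABCD in the recipient from a curable plasmid. Those measures address poor recovery. Your recipient already gives hundreds of colonies with this backbone and these donors, and you need three. Swapping one fluorescent protein for another of similar size gives no reason to expect a delivery problem.

1. Grow the recipient and both donors, giving each donor DAP and the antibiotic for its plasmid.
2. Wash the cultures to remove antibiotics, which could otherwise inhibit the mating partners.
3. Mix the three strains at the densities and proportions you used for GFP. Pellet them gently and spot them on antibiotic-free agar with DAP.
4. Incubate at 30°C for the same time as before. Include a recipient-only spot to check for spontaneous resistance.
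5. Resuspend each spot in 1 mL and plate dilutions on gentamicin agar without DAP, where the donors cannot grow. Last month's dilutions are a good guide to getting separate colonies.
6. If you want a frequency for your records, also plate dilutions without antibiotic or DAP. Divide resistant CFU by total recipient CFU after correcting for dilution and volume.
7. Restreak about six colonies and confirm the junction downstream of glmS by PCR. Take them from separate matings if your three clones must be independent.
8. Check red fluorescence, and compare growth with the parent in your biofilm medium before freezing stocks.

Both delivery plasmids are suicide vectors in this host, so there is no replicating plasmid to cure. Once the junction, fluorescence and growth checks pass, the clones are ready for imaging.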